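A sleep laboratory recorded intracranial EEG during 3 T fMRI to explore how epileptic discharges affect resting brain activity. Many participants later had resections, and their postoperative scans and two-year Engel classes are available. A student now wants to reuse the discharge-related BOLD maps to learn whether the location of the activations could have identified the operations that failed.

**Which maps should she use?**

She should threshold positive responses at z > 3.1 and cluster P < 0.01. With z1 and z2 as the two strongest clusters' peaks, she keeps maps satisfying 0.0813·z1 + 0.6135·(z1 − z2) > 1, then overlays the coregistered cavities.

**Does a spared dominant peak predict failure?**

It suggests failure only when no significant cluster was resected. When a weaker cluster was removed, patients often do well, possibly because signal loss around electrodes demotes the important activation. Such maps are indeterminate, as are those whose peak lies outside the cavity but within 2 cm, with its cluster overlapping. Pooling these partial cases with the clear ones can turn a dependable failure prediction into one that is right little more than half the time.

**What should she test?**

She should compare maps whose peak was resected with maps having no cluster resected, using Fisher's exact test on Engel I–II versus III–IV. Evidence is thin and laboratories' results are mixed, so she should tabulate partial cases separately and check what pooling changes in her data.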